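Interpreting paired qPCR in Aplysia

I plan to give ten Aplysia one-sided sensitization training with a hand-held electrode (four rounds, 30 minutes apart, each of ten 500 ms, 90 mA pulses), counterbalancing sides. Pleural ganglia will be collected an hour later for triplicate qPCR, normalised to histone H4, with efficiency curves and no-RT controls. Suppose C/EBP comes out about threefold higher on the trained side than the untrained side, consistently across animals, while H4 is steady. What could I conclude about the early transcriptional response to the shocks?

Using one side as the control for the other works best in paired organs with separate inputs, so it is worth checking that Aplysia fits. It does so well. Each pleural ganglion contains mechanosensory neurons serving mainly its own side of the body, and one-sided training produces largely one-sided sensitization. Circulating serotonin or crossed signals could raise C/EBP on both sides, but that would shrink your ratio and could not create a consistent trained-side excess.

The pairing also assumes that shock is the only meaningful difference between sides, and you might wonder about handling and electrode contact. Handling is shared by both ganglia, so it largely cancels. Contact is one-sided, but to explain your result, light touch would have to rival forty strong shocks as a stimulus. Touch fires some sensory neurons briefly, whereas the serotonin release and cAMP signalling that induce C/EBP are driven by noxious stimulation. A sham touch would formally separate the two, but I would expect it to contribute very little.

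Finally, reference-gene normalisation is simplest in uniform cell populations with stable housekeeping transcripts. Histone H4 would be a questionable choice in dividing cultures because it tracks S phase, but ganglion neurons are postmitotic and your H4 is steady. A ganglion is a mixture of cells, which dilutes a localised response and leaves its source unidentified, without making the increase spurious.

You could conclude that training produces a lateralised, roughly threefold increase in C/EBP mRNA in the pleural ganglion one hour after the last round, consistent with its induction as an immediate-early gene. Describe it as relative to the untrained side and averaged over the ganglion. Since sampling comes about two and a half hours after the first shock, it won't define the onset or peak, nor show that C/EBP is required for memory, but the straightforward reading of shock-induced expression is sound.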